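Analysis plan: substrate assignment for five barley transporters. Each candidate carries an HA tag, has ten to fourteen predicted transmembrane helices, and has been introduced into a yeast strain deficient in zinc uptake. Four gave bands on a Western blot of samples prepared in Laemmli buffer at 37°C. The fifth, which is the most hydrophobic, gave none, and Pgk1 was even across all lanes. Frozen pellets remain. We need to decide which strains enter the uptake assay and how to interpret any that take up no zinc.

Eligibility will be decided after the fifth strain has been blotted without warming. Even 37°C can make a very hydrophobic protein undetectable, probably through aggregation in SDS, while related transporters and Pgk1 blot normally. Excluding the strain now could discard a working transporter.

We will disrupt a fresh, washed pellet and digest it with DNase I to reduce viscosity. An equal volume of room-temperature 2× Laemmli buffer will bring it to 2% SDS and 5% β-mercaptoethanol. Half will stay at room temperature and half will go to 37°C, each for about 45 minutes. Equal loads will run beside matching untagged controls, with a long exposure included. The earlier lysate will not be reused, because aggregation may be permanent.

A specific band under either condition qualifies the strain. Evidence for this rescue is limited, so the paired lanes will determine our routine temperature. If both are blank, we will proceed to immunofluorescence and checks of extraction, transfer, construct and transcript. While expression remains unconfirmed, absent uptake will not count against zinc as a substrate.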